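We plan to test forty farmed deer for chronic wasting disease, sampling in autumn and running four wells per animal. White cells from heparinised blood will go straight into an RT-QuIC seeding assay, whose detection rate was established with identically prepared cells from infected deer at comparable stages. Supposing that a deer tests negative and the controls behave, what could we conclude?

Your conclusion rests on an absent signal, so I would ask what material the test was proved on. A readout established with one tissue can miss infection in another. That happens when deer samples are fed to flies expressing deer prion protein: brain produces seeding in their heads, but blood doesn't, although it hastens climbing loss and death. Blood prions may be too scarce or propagate differently, and those flies must be judged by phenotype against matched controls.

That mistake requires borrowing the validation from another material. Yours comes from the same cells, prepared the same way, with no fly in between. Run your four wells as planned, apply the established threshold, and report the deer as not detected, with the confidence that your known detection rate supports.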